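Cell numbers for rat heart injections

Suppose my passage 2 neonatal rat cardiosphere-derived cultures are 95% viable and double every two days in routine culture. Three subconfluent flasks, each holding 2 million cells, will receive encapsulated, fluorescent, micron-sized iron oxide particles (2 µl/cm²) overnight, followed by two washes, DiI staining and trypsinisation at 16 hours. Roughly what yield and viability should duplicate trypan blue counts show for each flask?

The yield depends mainly on how much the cells grow during labelling. Sixteen hours is one third of a 48-hour doubling time, and subconfluent cultures have room to keep dividing. The number should therefore rise by a factor of 2^(1/3), or about 1.26, taking each flask from 2 million to about 2.5 million cells.

The iron deserves a moment's thought, since free iron can cause oxidative damage. To change this count, however, the particles would have to kill cells or stall division within hours. Their iron oxide is enclosed in polymer and held in endosomal compartments after uptake, so very little should be released overnight, and such labelling is generally well tolerated. Even if growth slowed by a quarter, each flask would still hold about 2.4 million cells. Routine DiI staining should likewise have little effect on survival.

Washing and trypsinisation usually leave a few cells behind, perhaps 5 to 15% as a rough allowance. The washes also remove floating dead cells, while harvesting damages a few live ones, so viability should stay near its starting value. Cells loaded with particles may look brown and granular, which is distinguishable from the diffuse blue of a dead cell.

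If each count covers about 200 cells, sampling error alone is roughly 7% for cell number and 1.5 percentage points for viability. Duplicate totals that differ by 10% or so would be ordinary.

Expect roughly 2.1 to 2.5 million cells per flask at about 90 to 95% viability, or around 7 million cells from the three flasks together.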